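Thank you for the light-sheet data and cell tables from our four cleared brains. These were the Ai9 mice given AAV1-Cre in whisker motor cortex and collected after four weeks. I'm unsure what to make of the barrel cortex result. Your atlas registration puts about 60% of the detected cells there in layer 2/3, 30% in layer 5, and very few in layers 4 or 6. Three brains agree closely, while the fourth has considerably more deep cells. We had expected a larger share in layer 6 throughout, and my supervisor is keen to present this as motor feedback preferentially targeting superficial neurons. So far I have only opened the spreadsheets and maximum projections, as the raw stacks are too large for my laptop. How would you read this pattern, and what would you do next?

I would read this as a possible mixture of transsynaptic and retrograde labeling, which cannot yet establish preferential targeting. AAV1-Cre travels in both directions, and Ai9 responds to very little Cre. Transsynaptic labeling can dominate in a reciprocal circuit, but that may not hold here and needs checking. Barrel cortex neurons projecting to motor cortex lie mainly in layers 2/3 and 5, so retrograde uptake alone could produce your pattern. Sparse layer 6 labeling could also reflect viral tropism or missed cells.

I would take these steps in order:

- Request small, full-resolution substacks spanning pia to white matter from each brain, with detections and atlas boundaries overlaid. These will open in Fiji, whereas maximum projections can blur layers together.
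- Count a few columns by hand, looking for dim deep cells, and check that layer 4 aligns with the barrels in autofluorescence. Compare densities as well as percentages.
- Inspect the fourth brain's registration and injection site. Shifted boundaries or a deeper injection reaching white matter could explain its difference.
- In new animals, coinject a retrograde tracer such as CTB, and label motor axons separately. A laminar profile matching CTB's suggests retrograde labeling, while a strong shift toward the deep terminal field supports transsynaptic spread. Layer 1 terminals contact dendrites of deeper cells, which blurs this comparison. Substantial double labeling would confirm the ambiguity, although CTB-negative cells are not necessarily transsynaptic.

To test targeting directly, express ChR2 in motor cortex and compare responses across barrel cortex layers in TTX and 4-AP, excluding opsin-expressing cells.

For now, your supervisor can say that labeled neurons were predominantly superficial in three of four brains, with the direction of labeling unresolved.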